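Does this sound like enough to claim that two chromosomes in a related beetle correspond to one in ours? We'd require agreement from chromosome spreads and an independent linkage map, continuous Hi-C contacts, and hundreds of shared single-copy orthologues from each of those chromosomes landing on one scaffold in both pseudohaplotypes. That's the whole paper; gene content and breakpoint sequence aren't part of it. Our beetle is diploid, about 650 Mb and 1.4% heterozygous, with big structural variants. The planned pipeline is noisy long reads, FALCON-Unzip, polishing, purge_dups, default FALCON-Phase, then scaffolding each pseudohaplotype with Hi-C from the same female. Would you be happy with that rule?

The part I would press on is what the two pseudohaplotypes represent. With 1.4% heterozygosity and large structural variants, some regions will separate cleanly, some will collapse, and some alleles may be mistaken for different loci. Purging can remove real sequence or leave duplicates, and default phasing can leave switches between parental copies. The two outputs also share reads, an underlying assembly and Hi-C data, so a misjoin could appear in both. Their agreement is less than two independent confirmations.

Those faults matter unequally for your claim, though. A phase switch exchanges one homologue for the other, leaving the orthologues on the same chromosome. Purging errors could distort gene counts or the sequence at the junction, but you are reporting neither. Local losses and duplications would hardly relocate hundreds of single-copy orthologues from each of two chromosomes, and those numbers also make a small transposed segment an implausible explanation.

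The error that could really mislead you is an artificial join between two separate chromosomes. Continuous Hi-C contacts argue against that, although the same data built the scaffolds. What settles it is your requirement for outside agreement. Two separate chromosomes should give separate linkage groups and a karyotype at odds with the assembly, and neither observation depends on FALCON-Phase getting anything right.

I also wondered whether one female can speak for the species. She might carry a fusion on only one homologue, and her pseudohaplotypes could conceal that. But the spreads and independent map have to agree as well, which makes an arrangement peculiar to her very unlikely to pass. Male-specific sex chromosomes would be missing from her assembly, but you are not claiming to describe the full complement in both sexes. Nor do you need an outgroup, since saying that two correspond to one takes no position on whether fusion or fission produced the difference.

So yes, I would be happy with that rule for that claim, and I would run the pipeline as planned.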